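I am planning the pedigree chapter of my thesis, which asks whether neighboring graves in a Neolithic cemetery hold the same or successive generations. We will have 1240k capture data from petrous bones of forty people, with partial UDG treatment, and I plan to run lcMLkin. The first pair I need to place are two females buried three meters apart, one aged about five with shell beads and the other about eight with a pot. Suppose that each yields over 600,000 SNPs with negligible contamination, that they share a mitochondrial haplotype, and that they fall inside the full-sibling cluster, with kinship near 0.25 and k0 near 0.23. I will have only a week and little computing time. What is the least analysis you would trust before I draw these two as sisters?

Kinship near 0.25 says first degree, and k0 near 0.23 argues against parent and child, which their ages exclude anyway, since neither girl could have been a mother. With over 600,000 SNPs each, overlap should be ample. Contamination is negligible, and residual damage after partial UDG is unlikely to manufacture a sibling signal.

Could more distant relatives look like this? Double first cousins are expected at kinship 0.125 and k0 near 0.56. Inbreeding or ill-fitting allele frequencies can shift estimates, but they would have to move both a long way.

Could one child have been sampled twice, or could these be identical twins? Either would give kinship near 0.5 and k0 near zero. Different grave goods and three meters of ground say little about parentage, while the shared mitochondrial haplotype fits a common mother.

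That leaves the path from skeleton to genotype. My age argument holds only if the DNA belongs to these children, but a juvenile petrous bone taken from its own burial is a direct link, and nothing you describe suggests commingling. Even without the ages, k0 favors siblings.

Does sisterhood answer the chapter's question? It places them in the same genealogical generation, though it doesn't show that they died together or that the eight-year-old was born first. Radiocarbon would be unlikely to resolve a gap within one mother's childbearing years, and drawing the relationship doesn't require it.

Segment-based analysis or a second kinship program would mainly help separate siblings from parent and child, and the skeletons have already settled that.

So I would trust the lcMLkin run you have planned, read alongside the ages and mitochondrial match, and add no further analysis. Given those results, I am highly confident they are full sisters, and I would draw them that way, in one generation beneath two inferred parents.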